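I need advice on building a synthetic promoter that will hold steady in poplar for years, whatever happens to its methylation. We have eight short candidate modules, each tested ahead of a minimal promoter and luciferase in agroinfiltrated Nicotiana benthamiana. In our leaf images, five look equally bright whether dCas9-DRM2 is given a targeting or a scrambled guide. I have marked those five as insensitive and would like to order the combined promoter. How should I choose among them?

Hold the order until you have tried demethylating those five. A module that needs methylation could look steady because the leaf has already supplied it, leaving DRM2 nothing to contribute. You would then build in the very dependence you want to avoid.

1. Retest the existing reporters with dCas9 fused to the catalytic domain of human TET1. This is the essential addition. Keep active and dead DRM2 as a complementary test for modules that stay unmethylated.

2. Design guides for the center and both ends of each module, and deliver them singly. Editing seems to be short-ranged, so position can decide whether you see anything.

3. Match every guide, plus a scrambled one, with active TET1, dead TET1 and unfused dCas9. Also run the bare minimal promoter and a known methylation-independent element, both of which should stay flat.

4. Compare patches within leaves and calculate R = (targeting/scrambled under active TET1) ÷ (targeting/scrambled under dead TET1). Test log R against zero across plants. R below one marks a module that relies on methylation, and R above one marks a module repressed by it. Both are poor choices for you. Comparable shifts with inactive proteins point to binding effects.

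5. Bisulfite sequence reporters from scrambled and targeted patches. The case for host methylation is slim and inferred, no typical effect size is known, and weak DRM2 could also explain your images. These reads help separate the possibilities.

6. Where the leaf appears saturated, test added methylation in Saccharomyces cerevisiae, which makes none itself. Integrate the module upstream of an aureobasidin A resistance gene and express dCas9-MQ1(Q147L). Compare growth on the drug with targeting and scrambled guides across at least eight colonies, and check that methylation inhibitors reverse any effect. Yeast lacks plant regulators, so a negative cannot clear a module.

7. Build from modules whose output held while their methylation demonstrably changed, then validate the assembled promoter in poplar.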